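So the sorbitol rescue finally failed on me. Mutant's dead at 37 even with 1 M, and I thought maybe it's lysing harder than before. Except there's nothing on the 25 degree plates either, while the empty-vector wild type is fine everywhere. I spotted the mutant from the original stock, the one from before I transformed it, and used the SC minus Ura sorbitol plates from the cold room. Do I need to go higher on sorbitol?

No, don't raise the sorbitol. The mutant you spotted came from the stock before transformation, so it has no URA3 plasmid and, assuming the usual ura3 background, can't grow on SC minus Ura at any temperature. The wild type grows because its empty vector supplies URA3. That explains the blank 25°C plates, and it means the rescue hasn't been tested yet.

Repeat with the mutant carrying the empty vector. If you don't have that transformant handy, spot both untransformed strains on complete SC or YPD. Either way, grow them at 25°C with 1 M sorbitol, adjust to an OD600 of about 0.5, and make tenfold dilutions in 1 M sorbitol, since water can burst fragile cells. Spot with and without sorbitol at 25°C and 37°C, and allow three to four days because sorbitol slows growth.

To confirm, streak the original stock on YPD plus sorbitol at 25°C today. Growth there shows that the stock is fine. If it stays blank, go back to the freezer or another isolate.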